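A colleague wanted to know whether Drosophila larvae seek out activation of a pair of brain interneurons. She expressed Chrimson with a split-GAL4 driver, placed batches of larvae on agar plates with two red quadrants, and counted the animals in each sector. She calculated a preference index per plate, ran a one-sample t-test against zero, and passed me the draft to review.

Zero assumes the larvae would otherwise ignore the light. Adult empty split-GAL4 controls carrying the effector can favour red light even when empty GAL4 controls do not. That evidence is slim and may not extend to larvae, so measure their baseline. Cross the stock with both empty hemidrivers to the same Chrimson stock, match retinal and lighting, and alternate control and experimental plates. Report the experimental mean minus the control mean, with a confidence interval. If controls favour the light, larvae scoring exactly zero may be avoiding the activation.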